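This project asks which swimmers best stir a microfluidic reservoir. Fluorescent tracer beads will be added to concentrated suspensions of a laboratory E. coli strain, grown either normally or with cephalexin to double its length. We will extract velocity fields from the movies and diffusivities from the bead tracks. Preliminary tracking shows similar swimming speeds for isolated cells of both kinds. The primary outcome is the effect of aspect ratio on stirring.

Run the comparison only in a background shown to stay dispersed at both lengths. Cephalexin elongation can greatly strengthen clumping mediated by Antigen 43, and beads stirred by clumps would report adhesion along with shape. Tracking isolated cells cannot reveal this, and the resulting bias is too poorly known to correct afterward.

We will first inspect both preparations microscopically at the top concentration, after the full recording time. If Antigen 43 causes aggregation, both arms will use a deletion of its gene, flu. The mutant will be accepted if its untreated cells match the parent's collective motion and chemotaxis, and its elongated cells swim normally and remain separate. Persistent clumping would prompt a search for other adhesins.

We will then compare bead diffusivities at matched volume fraction and chamber height, measuring swimming speed at each density. Flow will be summarized by E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the Fourier-transformed velocity and A is the imaged area. Tests will be two-sided, since longer cells need not produce stronger collective flow.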